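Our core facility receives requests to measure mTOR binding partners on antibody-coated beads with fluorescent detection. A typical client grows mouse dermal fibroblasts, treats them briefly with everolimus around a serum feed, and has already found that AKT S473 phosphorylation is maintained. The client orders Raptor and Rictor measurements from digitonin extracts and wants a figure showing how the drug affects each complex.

1. Tell the client at intake that both signals may drop, and list Rictor as an outcome. Using it as a quality control could make us reject good samples. Rapalogs can spare AKT phosphorylation, which is a balance of enzyme activities and feedback, while reducing the Rictor that remains bound after extraction.

2. Request four or more independent, matched culture sets. The shifts may be only a few tens of percent, which one set cannot reliably resolve.

3. Require three arms per set: starved, refed with vehicle and refed with drug. Serum itself increases Rictor recovery. A drug value near the starved level suggests a prevented increase, while one below it suggests that existing complexes were affected.

4. Specify twelve hours without serum, 40 nM everolimus from hour eleven, one hour of refeeding with drug maintained, and extraction in 1% digitonin. Associations can take that hour to respond, although AKT responds within minutes.

5. Reserve some of each extract for phospho-S6 and phospho-AKT, so that any disagreement with the beads cannot be blamed on different cultures.

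6. Divide each partner's signal by captured mTOR, then divide the drug ratio by its matched vehicle ratio. This corrects for capture without assuming that either partner is constant.

7. Verify decreases by IP and denaturing Western. A hidden epitope can dim a bead even when the protein is still present.

8. Include an ATP-competitive inhibitor such as Torin-1 at the lowest dose that suppresses substrate phosphorylation. It can reduce phospho-AKT while only weakly affecting binding, which would argue that kinase inhibition alone does not explain the everolimus effect.

9. Label a decrease "reduced recoverable association." Complexes may have separated during lysis, so make no claim of disassembly in cells or lost mTORC2 signaling. Explain that the mechanism is open and the evidence narrow, and pilot each new cell type, buffer or feeding schedule.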